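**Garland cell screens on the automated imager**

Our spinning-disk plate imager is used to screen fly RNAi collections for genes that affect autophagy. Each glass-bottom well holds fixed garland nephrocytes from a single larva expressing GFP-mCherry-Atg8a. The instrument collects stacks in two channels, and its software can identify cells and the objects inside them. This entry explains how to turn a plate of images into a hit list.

1. **Turn off spot detection and export mean GFP for each whole-cell mask.** Reporter breakdown seems too fast in garland cells to leave large autophagosomes, so a spot finder may favor blocked cells full of undegraded protein.
2. **Leave mCherry out of the score.** Its patchy signal makes ratios undependable.
3. **Put neutral, Tor and Atg5 RNAi wells on every plate.** They let you lock one exposure that captures both faint and bright cells. Auto-exposure would distort the comparison.
4. **Match the driver, rearing temperature and UAS load.** Unequal expression creates false hits.
5. **Compute each well's score.** Subtract background, average cells at a consistent depth, and divide by the mean of the neutral wells. This gives one replicate per larva.
6. **Flag low scores as increased autophagy.** Active cells use up the reporter, whereas scores above one point to inhibition.
7. **Require Tor wells to read low and Atg5 wells high.** Labs have had mixed outcomes, so the assay must prove itself here.
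8. **Take leading hits to electron microscopy.** Changes in growth or translation also shift brightness.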